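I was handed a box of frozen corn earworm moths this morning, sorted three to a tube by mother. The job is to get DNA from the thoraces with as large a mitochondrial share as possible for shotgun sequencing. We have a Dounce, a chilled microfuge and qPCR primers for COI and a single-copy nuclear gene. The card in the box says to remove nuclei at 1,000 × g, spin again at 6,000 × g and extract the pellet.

What stands out is that the card trusts one slow spin to rid moth thorax of nuclear DNA. Much of it escapes and lands in the very pellet I am told to extract. That pellet is unlikely to beat plain homogenate and could be worse. Broken nuclei might be responsible, though that is untested.

I want the liquid above it. I'll reserve some homogenate, spin at 1,000 × g, move the supernatant on to 6,000 × g, and move that supernatant on to 13,000 × g, each for 10 minutes at 4 °C. The last pellet supplies my library.

I can't assume 6,000 suits earworms, so the first tube also gets middle spins of 2,000, 4,000 and 8,000 × g in parallel. For the middle and last pellets, I'll calculate ΔCt as nuclear Ct minus COI Ct, and enrichment as 2^(pellet ΔCt − homogenate ΔCt). The richest last pellet with a usable yield decides the setting. A shallow sequencing run will confirm it, though I expect mitochondrial reads to remain a minority.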